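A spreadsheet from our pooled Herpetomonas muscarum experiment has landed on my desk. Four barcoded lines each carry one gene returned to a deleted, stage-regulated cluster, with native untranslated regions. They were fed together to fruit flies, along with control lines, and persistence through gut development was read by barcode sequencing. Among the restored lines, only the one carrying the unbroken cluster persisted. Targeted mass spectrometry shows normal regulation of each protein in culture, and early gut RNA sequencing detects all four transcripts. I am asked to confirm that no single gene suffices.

The priority is to look for each protein in cells recovered from flies, against the unbroken-cluster line. Barcodes count cells, RNA reads count messages, and our mass spectrometry describes cultures. With regulation acting mainly after transcription, none establishes protein in the gut. I have little evidence on how often it goes missing, so I'll check all four.

Microscopy won't reveal barcodes, so I'll infect separate, parallel groups with each add-back, wild type and deletion. I'll dissect when the proteins normally appear, before lines drop out if the timing allows. Immunofluorescence will use fixed settings, cultured add-backs as staining controls and gut-derived deletion cells as background. Within each morphological stage, I'll score location, intensity and the share of positive cells.

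Each gene then gets its own verdict. Expression comparable to the rescuing line supports insufficiency in this background. A blank in normally expressing stages points to the construct. If a line vanishes before that stage, missing protein could be cause or consequence. Every blank or untested line goes down as "no rescue, sufficiency unresolved."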